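The lead acetate test assigns Campylobacter fetus isolates to a biovar by detecting hydrogen sulfide. Its conventional reading at 72 hours catches brisk producers but misclassifies slower ones, many of which blacken the strip by day five. A PCR test for the relevant transporter can replace the wait.

The general difficulty is that a cutoff suited to fast performers understates what the rest can eventually do.

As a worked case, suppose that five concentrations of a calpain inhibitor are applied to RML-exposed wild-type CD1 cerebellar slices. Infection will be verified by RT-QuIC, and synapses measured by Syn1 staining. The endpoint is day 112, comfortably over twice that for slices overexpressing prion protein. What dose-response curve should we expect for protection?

Generous as it sounds, this cutoff is still reckoned from a fast performer, and slower change may not have surfaced. Like the unblackened strip, untreated infected slices will probably look negative. With no deficit to rescue, the curve will be flat, and a useful inhibitor could be dismissed. RT-QuIC offers no PCR-like shortcut, because detecting prions does not measure damage.

Such slices approximate the course in living mice: prions level out around day 77, and synaptic and neuronal deficits become evident from about day 140. Subtler loss may come earlier. Carry the dose series to day 168, which good cultures tolerate, with a secondary harvest on day 140. Fit a protection curve only where untreated infected slices have less signal than age-matched mocks.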